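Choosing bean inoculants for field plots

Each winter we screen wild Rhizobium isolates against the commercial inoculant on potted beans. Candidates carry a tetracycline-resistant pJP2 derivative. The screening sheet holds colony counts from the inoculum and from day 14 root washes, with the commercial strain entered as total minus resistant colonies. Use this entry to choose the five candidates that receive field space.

Most people would sort by resistant share and take the top five. That can discard excellent candidates, because some wild isolates shed pJP2 despite its RK2 par genes. Limited evidence suggests roughly a quarter do, so test each before ranking.

1. Grow each candidate alone for about 20 generations without antibiotic, plate nonselectively and patch at least 100 colonies onto tetracycline. The resistant fraction measures retention.
2. Repeat the patching from singly inoculated beans on day 14. Use this fraction as r, since culture values may not hold on roots.
3. If r is near 1, keep the counts. Otherwise, identify sensitive colonies from the mixture by strain-specific PCR, because subtraction credits plasmid-free candidates to the commercial strain. Half retention makes an equal competitor look threefold worse.
4. If typing is unavailable, approximate the candidate count as resistant count divided by r, before subtracting. Retest badly affected isolates with a chromosomal marker validated against the parent.
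5. Rank by [p/(1−p)]/[p₀/(1−p₀)], using corrected final and initial shares. Check nodule occupancy too, since colonisation and nodulation can differ.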